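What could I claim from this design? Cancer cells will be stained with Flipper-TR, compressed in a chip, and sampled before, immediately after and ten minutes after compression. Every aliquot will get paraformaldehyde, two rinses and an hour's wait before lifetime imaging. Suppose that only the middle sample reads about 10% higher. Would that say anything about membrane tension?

Your readout follows processing that seems as though it should erase the thing measured. Real signals get dismissed in such cases, because people forget how little needs to endure for detection. Certain antibodies against a sugar-bearing lipid even light up protein blots, probably because similar sugars on proteins survive the procedure.

For you, the enduring feature would be lipid packing, perhaps held by crosslinked proteins. Calling the rise a fixation artefact would throw away a transient response, especially as all three aliquots get identical processing.

Flipper-TR differences can outlast fixation when prestained cells are caught before recovery, so report a relative increase consistent with temporarily raised tension. Don't convert it to absolute tension with a live calibration. Support it by fixing stained cells in full-strength and half-strength PBS, using the same 4% paraformaldehyde for 15 minutes throughout. Catch the diluted sample while swollen, and check that it reads higher.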